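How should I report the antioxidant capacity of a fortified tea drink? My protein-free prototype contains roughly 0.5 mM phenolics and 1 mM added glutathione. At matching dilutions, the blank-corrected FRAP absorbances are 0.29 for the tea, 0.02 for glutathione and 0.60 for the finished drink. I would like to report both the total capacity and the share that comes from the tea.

The telling detail is your two moles of thiol per mole of phenol. At that ratio, a thiol that hardly registers alone can roughly double a FRAP reading, and some pairs approach fivefold. Treat the excess as assay bias, since it does not demonstrate biological synergy. Subtracting the glutathione control leaves nearly all of it behind, and allowing one or two extra electrons per thiol tends to undercorrect.

1. Test several ratios, keeping each component's final concentration the same alone and mixed. Calculate the deviation as 100 × (mixture − sum)/sum. Yours is currently about 94%.

2. Measure the total with CUPRAC, which should be additive within about 5%. Combine 1 mL each of 10 mM copper(II) chloride, 7.5 mM ethanolic neocuproine and 1 M ammonium acetate with 2 mL of diluted drink. Read at 450 nm after 30 minutes.

3. Measure the tea's contribution by adding mercury(II) acetate before the reagent. This removes both the thiol's own signal and the interaction. Use about 5 moles per mole of thiol for CUPRAC, or 2.5 for FRAP. To obtain the tea's share, divide masked CUPRAC by unmasked CUPRAC. Mercury is highly toxic, so collect everything as hazardous waste.

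4. If storage has made the thiol content uncertain, vary the mercury dose and choose the plateau where the solution remains clear. In FRAP, less than one equivalent masks incompletely and more than 2.5 causes turbidity. Both push the reading up.

5. Confirm that mercury leaves the blank unchanged and brings a standard phenol and thiol mixture within about 10% of the phenol alone.

These expectations rest on a few pure compounds, with FRAP read after six minutes at room temperature, so verify them in your tea. If you later add protein, do not rely on mercury. Use CUPRAC with pH 7 urea buffer replacing ammonium acetate.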